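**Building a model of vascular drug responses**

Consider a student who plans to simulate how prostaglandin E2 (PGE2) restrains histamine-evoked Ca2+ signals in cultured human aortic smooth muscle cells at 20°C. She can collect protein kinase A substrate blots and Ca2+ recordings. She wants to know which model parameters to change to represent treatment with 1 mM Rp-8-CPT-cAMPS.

Phosphorylation and function need separate parameters. In these cells, the antagonist removes part of the PGE2-evoked phosphorylation while the greatest attainable Ca2+ suppression stays the same. Scaling suppression by band intensity would thus build a false ceiling into every simulation.

The functional change is in sensitivity, which only a range of doses reveals. The student should fit full PGE2 curves with and without antagonist, expecting the half-maximal concentration to roughly triple. She should then raise that parameter by the fitted factor, retain the maximum, and use the blots solely for the phosphorylation term.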